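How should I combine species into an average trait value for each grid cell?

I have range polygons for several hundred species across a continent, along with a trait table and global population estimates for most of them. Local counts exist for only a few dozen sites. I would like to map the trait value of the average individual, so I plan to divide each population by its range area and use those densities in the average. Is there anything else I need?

Best answer: Begin by weighting every species present equally, even though your target is the average individual. Population divided by range area assumes uniform density, so a species that is plentiful somewhere can dominate cells where it is scarce. That adds substantial error. Ignoring abundance biases the mean only if local abundance covaries with the trait, and that relationship can be very weak.

Overlay the appropriate seasonal ranges on an equal-area grid, trimming unsuitable elevations. Keep species without population estimates, and log-transform skewed traits. For a cell with S species and trait values t, calculate Σt/S.

At your counted sites, check whether log abundance relates to the trait within each site. Hold out widely spaced sites, calculate Σnt/Σn from effort-corrected counts n, and regress mapped on observed means. Report R² and slope, adopting abundance weights only where they improve validation on identical species sets.

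Expect the map to flatten real gradients. The evidence comes mostly from North American winter birds, so that local check matters.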